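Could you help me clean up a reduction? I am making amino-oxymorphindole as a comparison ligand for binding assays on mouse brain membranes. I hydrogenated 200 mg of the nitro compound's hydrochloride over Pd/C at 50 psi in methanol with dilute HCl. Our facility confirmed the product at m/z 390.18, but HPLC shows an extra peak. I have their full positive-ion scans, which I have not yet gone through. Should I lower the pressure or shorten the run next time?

Replace the HCl with acetic acid, start from the free base, and check your existing scans for a chlorinated amine before adjusting anything else. Lower pressure and shorter runs address over-reduction, but they leave chloride in the flask. Phenolic morphinans can acquire chlorine during Pd/C hydrogenation in HCl, probably on the electron-rich phenol ring. Your hydrochloride salt would carry chloride in even after you changed acids.

Open the spectrum under the extra peak. Your product plus 33.96 is 424.14, and one chlorine would give a companion at 426.14 with roughly a third of its height. Both should elute together, normally away from the desired amine. A component at 392.20 would instead support over-reduction, while 406.18 would suggest hydroxylamine. This check matters because the chlorination is known only qualitatively, from one naltrindole derivative, and may not occur with yours.

If it is present, purify this batch before any binding assay. Then try the acetic acid conditions on a small portion and confirm that the pair has disappeared before committing the remaining precursor.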